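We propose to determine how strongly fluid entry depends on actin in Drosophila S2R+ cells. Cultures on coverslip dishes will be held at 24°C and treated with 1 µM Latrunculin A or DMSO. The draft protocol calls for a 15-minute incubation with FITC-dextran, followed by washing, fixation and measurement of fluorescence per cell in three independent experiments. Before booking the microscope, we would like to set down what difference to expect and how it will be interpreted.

A hasty result from the 15-minute incubation could wrongly describe entry as actin-independent. Latrunculin A can cut entry in these cells by more than half, but it also inhibits exit, and retained dextran offsets the defect. Exit is fast enough to matter, as untreated cells can lose about 40% of a preloaded signal within 5 minutes. The primary measure of entry will therefore be a 1-minute pulse.

1. We will run pulses of 1, 5 and 15 minutes with 1–2 mg/mL dextran, using one concentration throughout. They will start after 29, 25 and 15 minutes of treatment, so total exposure is always 30 minutes. DMSO dishes will follow the same schedule.
2. We will wash in the cold and fix. Endosomes will be neutralized with 30 mM ammonium chloride before imaging, because acid quenching of FITC can mimic loss.
3. We will subtract the background from dishes given dextran on ice, then divide the treated signal by the control signal for each pulse in each experiment.
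4. If an early deficit fades, we will load fresh cells with dextran for 2 hours and chase without probe in drug or DMSO for 0, 5, 10 and 20 minutes. After fixation and neutralization, we will express the remaining signal as a fraction of its starting value.

We expect a large deficit at 1 minute, a smaller or absent one at 15 minutes, and slower loss from treated cells during the chase.

The report will note that even 1 minute is not established to be free of efflux, and that long loading may not give the exit rate of newly internalized fluid. It will not attribute all the catch-up to slowed exit, since the longer pulses also follow less pretreatment.

If the expected pattern appears, we will conclude that entry depends on actin, quote the 1-minute ratio, and describe the longer pulses as net accumulation.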